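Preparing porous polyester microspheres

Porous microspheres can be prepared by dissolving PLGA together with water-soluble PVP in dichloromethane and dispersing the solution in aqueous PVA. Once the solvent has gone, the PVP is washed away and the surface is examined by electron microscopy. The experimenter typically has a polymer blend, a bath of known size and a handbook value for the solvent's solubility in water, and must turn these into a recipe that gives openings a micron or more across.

The decisive choice is the volume of polymer solution, or oil, relative to the bath. Begin with oil volume = 0.02 × bath volume.

Keeping dichloromethane below saturation, roughly 1–1.5% v/v, seems sensible because droplets should harden before losing their PVP. However, pore size peaks somewhat above saturation. For an 80/20 PLGA/PVP blend, expect submicron pores at 1%, micron-scale pores at 2–2.5%, and small pores or none from 3%. One untested explanation is that fast hardening traps PVP domains before they grow, while slow hardening lets PVP escape.

Fine pores therefore do not reveal the direction of the error. Before altering anything else, prepare batches at 1.5%, 2%, 2.5% and 3%, confirm PVP removal by FTIR, and measure several particles from each by SEM. If larger openings are then needed, hold 2% and raise the PVP fraction.

The evidence for this window is limited to 85:15 PLGA with roughly 3.5 kDa PVP at 200 g/L total. Locate it again whenever polymer grade, concentration, mixing or evaporation changes.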